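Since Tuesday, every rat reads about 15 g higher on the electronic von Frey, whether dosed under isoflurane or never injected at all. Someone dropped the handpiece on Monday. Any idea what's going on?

The drop has most likely damaged the handpiece's load cell or shifted its calibration. A similar jump in every rat, starting the next day and including uninjected animals, points to the instrument rather than the dosing or isoflurane.

The quickest check is to zero it and press the tip vertically onto a lab balance at about 10, 20, 50 and 80 g, comparing the two displays. Use live readings rather than peak hold if you can, and repeat each load a few times. The pattern tells you what to fix.

1. If it reads about 15 g high at every load, the zero has shifted. Re-zero with the tip fitted and the handpiece in its testing orientation, then recheck. An offset that returns suggests a deformed load cell.

2. If the error grows with load, the gain has changed. Recalibrate with the manufacturer's reference weight and verify across your working range.

3. If readings stick, drift or fail to return to zero, the sensor or mounting is probably damaged. Reseat the tip holder, make sure the shaft isn't rubbing the housing, and gently flex the cable to look for jumps. If it persists, send it for repair, since recalibration won't cure it.

4. If it agrees with the balance, replace the tip anyway. A bent or flattened one can raise thresholds even when force is measured correctly. If that doesn't help, check whether the settings, tester or room changed on Tuesday.

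Pause testing with it until it passes, then confirm that a few uninjected rats are back at their old baselines. If the study can't wait, borrow a handpiece or use manual filaments with fresh baselines, as the two methods aren't interchangeable.

Flag everything collected since the drop and repeat what you can. Don't simply subtract 15 g, because the error may vary with force. Record the balance comparison before recalibrating, and make a quick weight check part of each testing day.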